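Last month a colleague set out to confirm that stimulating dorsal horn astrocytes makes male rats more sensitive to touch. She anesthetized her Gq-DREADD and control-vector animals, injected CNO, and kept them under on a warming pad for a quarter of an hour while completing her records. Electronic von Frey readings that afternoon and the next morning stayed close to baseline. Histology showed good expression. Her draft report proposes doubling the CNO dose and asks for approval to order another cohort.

I would change the dosing conditions before raising the dose. The quarter hour on the warming pad covered the period when touch and movement appear to determine what activated astrocytes do. With that input, nociceptive synapses are potentiated, and without it they are depressed. Her unchanged readings are therefore what one would predict even with a working receptor. Anesthetizing the controls too could not bring the effect back.

The next cohort should be habituated, injected intraperitoneally while awake, and allowed to move straight away. She should standardize handling and log activity for 15 minutes or longer. A parallel anesthetized arm, dosed through preimplanted cannulas, would check the explanation, which still has limited support. Both arms need control-vector rats given CNO.

She should measure at around 1.5, 4.5, 24 and 48 hours and compare the arms on mean DREADD change from baseline minus mean control change. A drop confined to the awake arm would implicate the dosing procedure, though it would not distinguish missing sensory input from the anesthetic's own action.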